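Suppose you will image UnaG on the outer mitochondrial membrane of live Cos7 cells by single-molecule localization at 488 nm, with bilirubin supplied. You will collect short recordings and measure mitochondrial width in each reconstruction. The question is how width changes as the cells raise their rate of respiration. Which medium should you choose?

**What is the customary medium, and its flaw?** Aerated medium is customary, and it costs photons because oxygen shortens UnaG's bright state. Prolonged intense light also immobilizes unprotected Cos7 cells.

**When should it be replaced?** Add glucose oxidase and catalase alongside bilirubin whenever the process doesn't need oxygen and the cells tolerate the mixture.

**Does that apply here?** No. Respiration consumes oxygen, so scavenging would suppress the very process being measured. Accept the photon cost, check cell health against unilluminated controls, and image in aerated medium with bilirubin.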